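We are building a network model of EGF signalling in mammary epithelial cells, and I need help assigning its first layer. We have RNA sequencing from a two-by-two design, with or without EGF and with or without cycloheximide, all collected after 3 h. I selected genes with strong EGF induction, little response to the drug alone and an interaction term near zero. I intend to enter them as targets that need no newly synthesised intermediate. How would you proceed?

Your first layer would risk including genes that belong in the second. RNA suppressed early by cycloheximide can later catch up, probably through stress kinase activation and loss of feedback repressors. Neither deeper sequencing nor a quiet drug-only arm reveals that history at 3 h. Treat these genes as resistant at 3 h but unclassified, and sample earlier.

1. Locate each gene's first rise with EGF at 0.5, 1, 2 and 4 h.
2. At onset and later, collect untreated (U), EGF (S), drug (C) and combined (B) cultures. Try 20 μM cycloheximide 10 minutes beforehand, matching exposure in C.
3. Where induction is significant, calculate 1 − (B − U)/(S − U) from normalised, unlogged counts. Recalculate with B − C as the numerator and flag changed calls.
4. Keep genes in the first layer if inhibition stays under 20% from onset. Early inhibition of 20–80% means probable second phase, and over 80% without a drug-only effect means clear second phase.

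These thresholds are conventions, and the evidence comes from one cell type and stimulus. Plot your four trajectories to see whether suppression gives way to recovery.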